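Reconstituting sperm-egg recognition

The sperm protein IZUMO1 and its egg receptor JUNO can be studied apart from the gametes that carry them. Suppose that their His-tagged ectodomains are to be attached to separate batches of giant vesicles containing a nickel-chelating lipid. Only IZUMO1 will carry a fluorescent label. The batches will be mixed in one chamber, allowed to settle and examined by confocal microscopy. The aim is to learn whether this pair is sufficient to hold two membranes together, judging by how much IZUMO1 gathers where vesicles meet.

A quick tally of bright junctions could credit JUNO with contacts that IZUMO1 made alone. Vesicles from the same batch also meet in the chamber, and some proteins need no partner to join them. Refolded, dye-labeled, His-tagged class I peptide-MHC makes Ni-NTA vesicles adhere and collects at their junctions without any receptor, as does PD-L1. Many others, including CD2, CD58 and CD47, show no clear sign of this. IZUMO1 might fall into either group, and a clean result with another protein cannot clear it.

1. Prepare a chamber containing only IZUMO1 vesicles, at the loading intended for the experiment, with a lipid dye in the membrane. This is the most important sample.
2. Prepare CD58 vesicles alone as a negative control, and a mixture of CD2 vesicles and CD58 vesicles as a positive control.
3. For each touching pair, measure the intensity at the contact and on the free membrane of each vesicle. Calculate enrichment as contact / (free membrane 1 + free membrane 2). Two membranes that merely overlap give 1.
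4. Repeat the calculation in the lipid channel. IZUMO1 is self-binding if its enrichment exceeds both that of the dye and that of CD58 alone.
5. For the mixed experiment, mark the JUNO vesicles with a lipid dye of a distinct color. JUNO itself can stay unlabeled, and every junction can still be assigned to its two partners.

If IZUMO1 does not self-bind, proceed with the mixture and read its enrichment against JUNO vesicles as recognition. If it does, score only junctions between an IZUMO1 vesicle and a marked JUNO vesicle, and prepare a parallel mixture in which the marked vesicles lack JUNO. Use the IZUMO1 batch if enrichment with JUNO clearly exceeds enrichment with that receptor-free partner.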